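A hatched scabies egg often leaves a little V-shaped shell. Put that in front of someone whose checklist says mites, eggs and fecal pellets, and it may be passed over as debris, as may a severed leg. They can scan the entire slide and report nothing. Searching thoroughly doesn't help when your definition leaves out a form of the thing you seek.

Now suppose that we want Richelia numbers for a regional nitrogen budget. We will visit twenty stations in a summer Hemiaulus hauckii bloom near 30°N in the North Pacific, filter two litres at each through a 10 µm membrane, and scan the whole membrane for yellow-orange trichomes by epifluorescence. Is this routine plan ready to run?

Notice that we too have admitted just one appearance, and whatever looks different will become a zero. Orange is our checklist. Our overlooked shell is a Richelia that fluoresces only red, like the chloroplasts around it, as it can in these blooms. We could leave practically the whole partnership out of the budget.

The scabies reader can be retrained on the same slide. We need a different slide, because the membrane itself interferes with seeing these symbionts.

So the plan isn't ready. Keep the membranes for counting hosts, and add a gentle net tow at each station. Put living cells in seawater on glass, count them, then press the coverslip and tease them apart. Use optics that pass red, and score any trichome with a terminal heterocyst. Call a host empty only after its contents are dispersed. Then multiply three numbers: hosts per litre, the fraction carrying Richelia, and heterocysts per carrier.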